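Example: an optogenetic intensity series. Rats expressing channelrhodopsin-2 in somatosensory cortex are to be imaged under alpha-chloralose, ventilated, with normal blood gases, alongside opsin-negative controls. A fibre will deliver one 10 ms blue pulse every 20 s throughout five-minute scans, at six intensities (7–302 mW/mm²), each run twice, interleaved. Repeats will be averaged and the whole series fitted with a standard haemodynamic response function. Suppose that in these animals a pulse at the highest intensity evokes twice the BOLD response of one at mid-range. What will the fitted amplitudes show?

A haemodynamic fit places a fixed response shape at each stimulus time and finds the multiplier that best matches the measured signal. With a separate multiplier for each intensity, doubling a response of the same shape doubles its fitted amplitude. Here each pulse is effectively an impulse, and 20 s allows both channelrhodopsin and the rat's vascular response largely to recover. Averaging repeats reduces noise without changing the scale, while interleaving spreads any drift in anaesthesia across intensities.

A standard function may peak later than the rat's actual response, which would lower the estimates. That would distort their ratio only if the time course changed substantially with intensity. Since all responses follow equally brief pulses, the mismatch should reduce them by about the same factor and cancel in the comparison.

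The fitted amplitude at 302 mW/mm² will therefore be about twice the mid-range value, within measurement noise. Weaker pulses should give smaller amplitudes, and the opsin-negative controls should stay near zero, because such brief, sparse pulses deposit very little heat.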